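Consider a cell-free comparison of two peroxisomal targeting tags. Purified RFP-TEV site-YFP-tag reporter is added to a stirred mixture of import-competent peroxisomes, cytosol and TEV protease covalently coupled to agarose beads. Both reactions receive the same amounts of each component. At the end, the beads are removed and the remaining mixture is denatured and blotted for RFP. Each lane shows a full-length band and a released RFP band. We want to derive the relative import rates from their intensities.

First decide which fates feed each band. A soluble protease can probably enter peroxisomes bound to folded cargo and cut it after import. The cleaved band would then combine two histories, and we would need the location of RFP to separate them. Here the enzyme is covalently attached to beads far larger than a peroxisome. It cannot enter, so the ordinary band analysis applies.

1. Let P be the intact reporter outside the organelles, starting at P0. With reporter well below saturation, it is imported with rate constant ki and cut with rate constant kc. Thus dP/dt = −(ki + kc)P.

2. Let I be the reporter imported intact and C the RFP released outside. Released RFP has no tag, and imported reporter is beyond the protease's reach. Both fates are final, so dI/dt = kiP and dC/dt = kcP.

3. Integrate until the outside pool is exhausted. This gives I = P0 × ki/(ki + kc) and C = P0 × kc/(ki + kc).

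4. Confirm that the incubation was long enough by running an untagged reporter, which should be essentially all cut. Any full-length band in a tagged reaction can then be assigned to I.

5. Measure both bands within the linear range, subtracting background and checking that they transfer comparably. Each species contains one RFP, so the imported fraction is f = I/(I + C) = ki/(ki + kc). The bands already report amounts and need no volume correction.

6. Rearrange to obtain ki/kc = f/(1 − f) = I/C.

7. The reactions share a cleavage site and a bead dose, so kc should cancel. For tags 1 and 2, ki1/ki2 = (I1/C1)/(I2/C2).

Choose a bead dose that leaves both bands measurable, and repeat the reactions to estimate uncertainty. The tag with the greater ratio of full-length to cleaved reporter imports faster.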